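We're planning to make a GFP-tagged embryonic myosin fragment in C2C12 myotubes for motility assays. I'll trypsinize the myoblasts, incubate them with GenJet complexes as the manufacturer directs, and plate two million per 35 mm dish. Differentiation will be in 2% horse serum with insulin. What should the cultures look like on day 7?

You'll be asking cells to differentiate soon after physically disrupting them. Living material reacts to that sort of treatment, often by losing the very function you want. Just cutting corners into a piece of chick retina can set off a wave that suppresses its light responses, probably through minor injury.

In your case, detachment and concentrated polymer may upset cells that must lie closely together to fuse. That explanation is unproven, but expect many rounded cells and a few small, dim myotubes, even at your density. You could easily discard a good plasmid.

Skip the suspension method and transfect an intact monolayer. Seed 300,000 cells and wait about 36 hours for 95% confluence. Mix 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM and leave it for 15 minutes. Swap the dish's medium for a separate 200 µL serum-free DMEM and drip on the complexes. After 20 minutes at 37°C, add 2 mL growth medium. Rinse and begin differentiation 3.5 hours later.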